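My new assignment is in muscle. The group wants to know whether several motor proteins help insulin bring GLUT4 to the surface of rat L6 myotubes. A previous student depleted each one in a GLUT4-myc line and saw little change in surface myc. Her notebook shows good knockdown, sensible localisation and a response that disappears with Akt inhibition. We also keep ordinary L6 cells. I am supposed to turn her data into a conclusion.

So far I can only say that the reporter was unaffected. Tagged GLUT4 can pass all her checks and still miss knockdown effects on the native transporter. That evidence comes from a single adipocyte construct, so I need to test whether it applies in muscle.

I will deplete about ten known trafficking regulators in both L6 lines and confirm similar knockdown. Antibodies to extracellular GLUT4 have not worked in these myotubes, so I will use plasma membrane fractionation for the ordinary cells, supported by glucose uptake. First I must check that their native GLUT4 and its insulin response are measurable.

At zero, submaximal and maximal insulin, I will divide each signal by its non-targeting control, then regress myc responses on native responses. Surface transferrin receptor in both lines gets the same treatment. A GLUT4 slope near one with only replicate scatter supports the reporter. If only the receptor agrees, I suspect the reporter, and if neither does, I check transfection and noise. I will retest the motors in ordinary L6 before calling any dispensable.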